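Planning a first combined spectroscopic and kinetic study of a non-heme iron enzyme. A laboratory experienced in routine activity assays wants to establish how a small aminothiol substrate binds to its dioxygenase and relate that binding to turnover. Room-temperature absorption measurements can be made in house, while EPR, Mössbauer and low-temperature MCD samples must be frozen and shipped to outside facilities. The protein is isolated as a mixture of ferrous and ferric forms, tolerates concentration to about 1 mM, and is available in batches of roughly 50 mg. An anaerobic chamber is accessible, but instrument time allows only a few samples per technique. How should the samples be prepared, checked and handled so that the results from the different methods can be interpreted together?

I would make one uniformly ferrous, iron-57 enriched batch and split it among all the methods, including kinetics. For a 25 to 30 kDa protein, 50 mg gives under 2 mL at 1 mM, so rehearse with unlabeled material.

1. Incorporate iron-57 during expression or by reconstituting apoprotein. Reduce anaerobically with a slight excess of dithionite, desalt, and measure protein, iron and activity per iron.

2. Use one buffer, such as 50 mM HEPES with 100 mM NaCl at your assay pH. Avoid sodium phosphate, which acidifies on freezing, and thiol reductants, which can bind iron.

3. Test the MCD glassing agent first. The usual 50 to 60% glycerol can alter binding and turnover. It activates mouse cysteamine dioxygenase, apparently by favoring binding through both thiolate and amine, whereas sucrose inhibits. Your enzyme may differ, so assay both against plain buffer. Match the chosen agent's concentration across all methods, including kinetics. If it changes the rate, include a Mössbauer or nitric oxide EPR sample without it.

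4. Estimate affinity by anaerobic absorption titration, or calorimetry if the spectrum barely changes, since Km need not equal Kd. Aim for free substrate at ten times Kd, and cover that range in the kinetics, varying oxygen too.

5. Prepare resting and substrate-bound pairs. Typical needs are 400 µL at 1 mM for Mössbauer, 250 µL at 0.2 to 0.3 mM for EPR, and 150 µL as concentrated as possible for MCD. Confirm these and the holders with each facility.

6. Freeze after identical incubations, recording absorption spectra beforehand. Thaw and assay a spare aliquot to check survival.

7. Ship in a charged dry shipper and keep backups. Liquid nitrogen trapped in EPR tubes can burst them on warming.

Run Mössbauer first if possible, because it counts all the iron. Conventional EPR mainly sees the ferric fraction, which may bind substrate differently from the active ferrous form, so quantify the spins and be cautious about relating a signal to turnover. Near-infrared MCD reports ferrous coordination, while near-UV charge transfer supports thiolate binding.

Spend any spare EPR slots on nitric oxide adducts, which make the ferrous site visible but may change the binding mode. If reduction remains incomplete, normalize rates to the measured ferrous fraction.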